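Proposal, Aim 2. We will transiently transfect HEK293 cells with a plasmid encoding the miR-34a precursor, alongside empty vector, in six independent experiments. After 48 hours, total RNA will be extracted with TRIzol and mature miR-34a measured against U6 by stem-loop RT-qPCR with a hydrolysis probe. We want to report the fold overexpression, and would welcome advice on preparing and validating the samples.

Review. Variable transfection is the obvious concern, but six independent experiments will show how much it matters.

I am more interested in the fact that the product is being measured in cells loaded with its own template. When two materials share a sequence and purify together, a sequence-based assay may count both. The customary safeguard, omitting one step to see what signal remains, exposes only those false signals that can do without that step.

Here the template is plasmid, which carries through TRIzol. The empty-vector cells contain no such extra copies of the precursor sequence, so subtracting their signal will not help. Any error will exaggerate overexpression, and the applicants could credit the construct with miRNA it never made. Its size depends on the assay and must be measured.

The proposal should recognise that stem-loop assays can detect precursor-encoding DNA, even with a probe. Most of that signal requires reverse transcription, probably because the enzyme also copies DNA, so a clean no-RT control would not exclude it. I recommend digesting 5 µg of each RNA with 4 units of RNase-free DNase I in 20 µL of buffer containing 40 units of RNase inhibitor, for one hour at 37°C. Add EDTA to 5 mM, heat at 75°C for 10 minutes, chill and requantify. Then reverse transcribe 10 ng each of treated and mock-treated aliquots, and check whether digestion lowers miR-34a relative to U6.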